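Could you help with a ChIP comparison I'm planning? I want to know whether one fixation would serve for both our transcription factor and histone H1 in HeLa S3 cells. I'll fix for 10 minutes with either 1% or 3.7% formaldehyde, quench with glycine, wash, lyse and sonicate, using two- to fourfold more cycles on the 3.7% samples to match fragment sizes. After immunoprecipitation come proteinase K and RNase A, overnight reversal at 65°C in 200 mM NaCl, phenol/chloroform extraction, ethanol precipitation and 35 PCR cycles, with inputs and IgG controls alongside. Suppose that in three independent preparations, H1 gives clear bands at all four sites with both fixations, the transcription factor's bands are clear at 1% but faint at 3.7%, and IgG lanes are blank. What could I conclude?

You could conclude that 1% formaldehyde for 10 minutes serves for both proteins at these sites, and use it for both. The 3.7% protocol also recovers H1, but works less well for your transcription factor.

Might DNA from the heavier fixation simply amplify poorly? That would require damage or crosslinks to survive proteinase K, overnight reversal and extraction, which together normally leave readily amplifiable DNA. It would also affect the inputs and H1 samples at the same sites, and H1 still gives clear bands. Endpoint PCR can hide modest differences, but your inputs would reveal a serious amplification problem, and none of this would undermine the success at 1%.

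The faint bands more likely reflect epitope masking by extra crosslinking, or damage to the factor during the longer sonication, so they do not imply less binding in the living cells. With matched fragment sizes, blank IgG lanes and agreement across three preparations, you can go ahead and split a single 1% chromatin preparation between the two antibodies.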